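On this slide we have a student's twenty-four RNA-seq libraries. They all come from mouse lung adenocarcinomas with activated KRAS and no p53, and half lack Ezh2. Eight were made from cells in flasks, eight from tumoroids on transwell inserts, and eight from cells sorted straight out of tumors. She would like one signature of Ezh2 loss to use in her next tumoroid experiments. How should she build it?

It is tempting to compare twelve nulls with twelve controls and enjoy the statistical power. But there is no single response here to estimate. Programs that climb in the flasks can fall in the tumoroids, and averaging erases them. Meanwhile, the flasks could put Hox genes into a signature intended for cultures that never express them.

So she runs three separate genotype comparisons, having checked EZH2 protein and bulk H3K27me3, and plots Hox counts for each system. She should anticipate induction only in flasks. Knockout tumoroids preserve some methylation at master-regulator promoters, Hox included, whereas lineage genes like Foxp2 lose it and come up.

Next she takes the genes that pass a log fold change of 0.5, at an FDR under 0.05, in both tumoroids and tumors. She keeps those whose tumoroid H3K27me3 peaks are at least halved. Finally, she asks whether active EZH2 turns them back down while a dead enzyme fails to.

Can she credit three-dimensional shape for the difference? She would have to match the media to find out.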